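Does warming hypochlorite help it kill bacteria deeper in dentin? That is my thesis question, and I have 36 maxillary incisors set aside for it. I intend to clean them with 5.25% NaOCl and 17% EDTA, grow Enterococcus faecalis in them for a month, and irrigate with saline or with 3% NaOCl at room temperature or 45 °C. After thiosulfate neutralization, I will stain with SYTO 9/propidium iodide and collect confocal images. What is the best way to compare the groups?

Most people would compare red/total fluorescence against saline, but that assumes all the red comes from dead cells. After NaOCl, and especially NaOCl with EDTA, dentin can turn red by itself. The matrix stains near the canal, while farther out only the tubule walls stain, progressively more faintly. If warming increases collagen damage, you could mistake that for deeper disinfection. Thiosulfate stops the reaction but cannot restore the collagen.

First, drop the 5.25% cleaning step, which would compromise every group. Substitute saline during filing, a short sonic activation of 17% EDTA, and a rinse in ultrapure water.

Next, reserve uninfected incisors for the full treatment at each temperature, alongside untreated infected and uninfected controls. Scan them all at the same settings, depths and root levels. Independent confirmation of the artifact is lacking, so these teeth are your evidence of its size.

Finally, score cells inside tubules at high magnification, ignoring haze and rings. Uninfected teeth should score close to zero. If they do, compare dead-zone areas and green survivors level by level. Otherwise, answer your question by culture.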